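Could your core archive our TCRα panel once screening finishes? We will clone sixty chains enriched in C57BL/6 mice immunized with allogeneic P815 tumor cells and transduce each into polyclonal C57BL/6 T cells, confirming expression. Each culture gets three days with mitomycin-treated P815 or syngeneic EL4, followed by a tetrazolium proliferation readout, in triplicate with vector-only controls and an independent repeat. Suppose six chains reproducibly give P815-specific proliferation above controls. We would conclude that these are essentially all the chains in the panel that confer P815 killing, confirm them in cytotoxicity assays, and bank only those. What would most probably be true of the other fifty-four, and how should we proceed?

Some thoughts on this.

What does each culture actually contain? The introduced alpha chain pairs with many endogenous beta chains. Some alphas may recognize P815 with many partners, and others with only a few. Confirming expression rules out failed transduction, but it doesn't tell me how many cells can respond. A small responding fraction could kill well and barely change total cell number, especially against the normal alloreactive background.

Could noise or general growth explain the six hits? That seems unlikely, given the repeat, the vector controls and EL4. I expect those responses are real. My concern is what gets scored as negative.

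Which cells reduce the tetrazolium? All metabolically active cells in the well do. Mitomycin stops P815 dividing, but many of those large cells can remain alive and contribute signal for days. What happens when a chain confers strong killing? The targets disappear, and their signal goes with them. T cell growth must replace that loss before the well even matches the vector control. The T cells were also presumably activated for transduction, so strong restimulation may kill some of them. A good killer could therefore read flat or low.

Would the planned confirmation catch this? No, because only the six winners reach the cytotoxicity assay. Repeating the screen would reproduce the same bias.

So what do I expect of the other fifty-four? Many are probably inactive, since enrichment also captures bystanders and chains that need their original beta. But I think it more likely than not that several confer P815 killing. I can't estimate the number, and I'm confident this screen cannot exclude them.

I would archive all sixty as plasmids, which costs little. Then I would test all sixty directly for killing, using labelled P815 and EL4 at several effector ratios against vector controls, and let that result define the active panel.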